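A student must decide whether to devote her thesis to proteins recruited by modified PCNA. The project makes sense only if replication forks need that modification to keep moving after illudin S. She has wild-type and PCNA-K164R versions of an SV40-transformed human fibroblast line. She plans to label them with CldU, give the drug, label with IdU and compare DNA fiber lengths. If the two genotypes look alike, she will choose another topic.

**1. How could adding IdU as soon as the drug is removed lead her to the wrong topic?**

The defect appears late. In one such fibroblast line, K164R tracks are barely shortened straight after treatment. Labeled 3 h after washout, they are significantly shorter than the pre-drug tracks, while wild-type tracks are not. An immediate pulse could make PCNA modification seem dispensable.

**2. What schedule should she follow, and what should she measure?**

She should give 25 µM CldU for 30 min, 50 ng/ml illudin S for 1 h, drug-free medium for 3 h, and 250 µM IdU for 30 min. Both genotypes also need vehicle dishes. Four unlabeled hours separate the pulses, so she should compare IdU with CldU lengths without requiring the colors to meet.

**3. Which result would justify the thesis?**

Drug-dependent shortening in K164R cells beyond any in wild type would show that normal fork progression needs the modifiable lysine, whether the affected forks slow or collapse. She should commit to the project if the delayed label reproducibly shows that difference.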